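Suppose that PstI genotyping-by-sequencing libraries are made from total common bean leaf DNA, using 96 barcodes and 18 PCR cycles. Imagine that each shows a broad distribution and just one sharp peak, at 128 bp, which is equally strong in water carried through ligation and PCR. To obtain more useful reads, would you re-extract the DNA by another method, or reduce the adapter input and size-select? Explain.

Model answer. The choice depends on identifying a peak, and size alone is unsafe evidence because different products can share it. With total bean DNA, an apparent dimer near 90 bp is probably a mitochondrial amplicon formed by partial primer annealing. That product warrants organelle depletion with Triton X-100 and two-step PCR annealing at 72°C.

Such an explanation requires plant template, however. This peak forms just as strongly from water, so it comes from the reagents. Its length also fits amplified adapter dimer, expected at 125 to 130 bp, and there is no separate 90 bp peak. Re-extraction would not address it.

The ordinary remedy is therefore right. Keep the DNA, titrate the adapters downward, and gel-select the pooled library at about 200 to 500 bp.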